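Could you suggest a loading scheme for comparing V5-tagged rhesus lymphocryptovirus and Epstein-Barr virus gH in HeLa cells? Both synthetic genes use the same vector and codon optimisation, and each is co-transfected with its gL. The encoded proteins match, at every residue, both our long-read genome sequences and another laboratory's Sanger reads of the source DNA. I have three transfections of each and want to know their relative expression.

Go ahead with equal total protein. Such comparisons mislead when synthesis copies a faulty reference, as with RefSeq rhesus gH, where a probable in-frame assembly error near residue 614 removes a cysteine and cripples expression. Your proteins already agree throughout with two independent sequence sources, so that concern does not apply.

Run twofold dilutions of each lysate, probe for V5, and normalise unsaturated bands to a total protein stain. Calculate the rhesus-to-EBV ratio for each replicate. If a gap persists with comparable transfection, gL expression and solubility, report it as a real difference in these cells.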